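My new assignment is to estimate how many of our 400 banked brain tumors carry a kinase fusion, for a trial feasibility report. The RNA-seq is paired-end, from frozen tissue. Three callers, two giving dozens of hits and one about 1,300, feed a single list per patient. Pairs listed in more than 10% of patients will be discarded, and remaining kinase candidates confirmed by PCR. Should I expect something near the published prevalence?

Once the lists are merged, a lone claim and a unanimous finding look identical. Counts made that way are ruled by whichever contributor raises the most false alarms, and an item's apparent commonness may have little to do with how often it exists.

Suppose a kinase fusion is really in 3% of these tumors, and the prolific caller imagines it in another 15%. It crosses the line, and every true carrier vanishes with it. PCR can weed out false survivors but can't restore deleted pairs. I can't tell beforehand which pairs will be hit, if any, but this error makes my estimate low, and a feasible trial could look hopeless.

I need to keep the callers' identities and establish agreement before counting recurrence. A tumor will count toward a pair only when at least two of the three report it in the same sample. I won't demand all three, since each misses real fusions. The cutoff then applies to that count, after I've checked that 10% is well above our commonest driver. Known pathogenic pairs with two votes bypass it, and their single-caller detections get a separate review. I'll quote a prevalence only after checking that confirmed carriers, each withheld from the table, come through.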